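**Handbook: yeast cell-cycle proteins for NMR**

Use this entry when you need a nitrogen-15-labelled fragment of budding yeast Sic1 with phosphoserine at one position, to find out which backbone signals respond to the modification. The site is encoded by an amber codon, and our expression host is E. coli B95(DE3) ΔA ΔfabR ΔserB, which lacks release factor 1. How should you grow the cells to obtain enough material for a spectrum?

Most people would try high-density labelling to save isotope. In this host, that gives good reporter yields, but up to about 90% of the protein lacks phosphate.

1. Dilute an overnight non-inducing starter 1:100 into complete labelled medium, keeping the density low.
2. Shake at 37°C and induce at OD600 about 0.8 with 0.11 mM IPTG. Sparse, warm growth largely restores phosphorylation.
3. Harvest about 4 hours later, since overnight expression might erode the gain.
4. Because yield misleads, judge by Phos-tag gel. Expect roughly 80–90% or more shifted, and take that material to NMR.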